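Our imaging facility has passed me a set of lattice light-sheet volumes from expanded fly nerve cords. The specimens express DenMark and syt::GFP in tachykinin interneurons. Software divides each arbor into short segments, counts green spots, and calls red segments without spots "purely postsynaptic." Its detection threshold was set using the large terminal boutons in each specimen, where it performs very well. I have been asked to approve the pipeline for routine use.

The calibration boutons belong to a peptidergic neuron and are probably packed with dense-core vesicles. Because syt::GFP can largely follow that pool, success there does not establish sensitivity to small clear-vesicle synapses. Expansion and better optics cannot recover vesicles that carry too little reporter. I will rename the category "input, synaptic output unresolved" and validate it as follows.

1. I will obtain membrane-labeled single-cell clones, so that neighboring processes cannot be merged into a falsely mixed segment.

2. I will add nsyb::GFP specimens and tachykinin immunostaining, then compare matching regions. This matters far more than retuning the threshold. DenMark can stay, or Dscam17.1::GFP can substitute, but GFP::shal2 might lose the thinnest branches.

3. I will rewrite the classes. Dendritic label with nsyb::GFP but no peptide means probable input and synaptic output. A segment carrying everything probably releases peptide too. Peptide-filled swellings lacking dendritic label are candidate peptide release sites, often without synapses. Probable input alone requires negative results from both vesicle reporters. Dim, unbroken signal in primary neurites counts as likely transport.

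4. I will send conflicting regions for serial-section immunogold electron microscopy, including the stretches between boutons. Acceptance requires grouped clear vesicles or a dense bar apposed to a postsynaptic thickening, without insisting on T-bars. An active-zone reporter is a useful but unvalidated interim check. Should the tachykinin antibody fail on sections, we can express a peptide with a reliable antibody after checking that its native projections can be told apart. A 30-minute incubation in 0.4% tannic acid before fixation will capture exocytosis.

Gold labeling will miss many peptide-poor profiles, so a handful of contacts can establish output without measuring its share. The supporting evidence covers one cell class, with vesicle preferences deduced from staining, so the software must not automatically call every dendrite mixed either.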